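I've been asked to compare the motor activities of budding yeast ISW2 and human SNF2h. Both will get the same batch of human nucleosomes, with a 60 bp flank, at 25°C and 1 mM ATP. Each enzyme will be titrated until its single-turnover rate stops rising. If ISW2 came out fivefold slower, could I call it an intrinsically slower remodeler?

Unequal amounts of active protein would be most people's first objection, but titrating to saturation deals with that.

The shared substrate looks fair, although it is native to only one competitor. Whenever an enzyme works on another species' protein, its performance reflects compatibility as well as its own capacity, and the two can't be separated from one rate.

ISW2 is the outsider here. I know that yeast INO80 slides vertebrate nucleosomes, from Xenopus, about 45-fold more slowly than yeast ones at 10°C, probably because they favor a ground state. I can only suspect something similar of ISW2, but a much smaller penalty would explain my whole difference. I could say only that it is slower on human nucleosomes.

To go further, I need to vary the histone species and give each enzyme its own. I'll make a small, fully yeast batch on the same DNA, including yeast H4, since the Xenopus H4 substitution that works for INO80 can't be assumed here. I'll measure both enzymes on both substrates, with 10 nM nucleosomes, saturating enzyme and identical temperature and ATP. Only if ISW2 on yeast histones still trails SNF2h on human histones will I call it slower on its own substrate.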